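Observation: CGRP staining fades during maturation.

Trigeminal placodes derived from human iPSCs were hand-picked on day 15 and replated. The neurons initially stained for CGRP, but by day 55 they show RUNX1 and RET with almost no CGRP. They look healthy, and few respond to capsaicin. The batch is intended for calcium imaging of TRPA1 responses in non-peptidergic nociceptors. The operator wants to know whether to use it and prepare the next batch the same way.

Assessment: Use the batch and continue picking. Fading CGRP is a problem when an experiment needs peptidergic neurons, as a CGRP release assay does. Picking removes the adjacent flat cells that appear to maintain that fate, so such work calls for replating the entire culture. This experiment requires non-peptidergic nociceptors, and lasting RUNX1 and RET without CGRP indicate that you have them.

Action: Proceed with calcium imaging, including a vehicle control and a known TRPA1 agonist. Calculate the responding fraction as responders divided by viable neurons imaged. Expect a little under half to respond, and choose enough fields to allow for that. This expectation has limited support, so establish the fraction in your own line.

The early staining needs no correction, because young neurons of either fate express CGRP. Weak capsaicin sensitivity also fits: picked cultures generally need 25 µM, and even then only around a fifth of neurons respond. Carrying the flat cells into the next batch would favor the subtype you do not want.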